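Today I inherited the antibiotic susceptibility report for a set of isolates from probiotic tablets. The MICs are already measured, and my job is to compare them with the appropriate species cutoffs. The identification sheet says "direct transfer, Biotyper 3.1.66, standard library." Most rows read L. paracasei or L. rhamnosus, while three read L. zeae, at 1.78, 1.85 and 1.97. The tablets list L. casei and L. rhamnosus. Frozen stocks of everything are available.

The detail that matters is the name L. zeae paired with scores below 2.0. For direct transfers from a supplement on this library, that combination points to L. rhamnosus. I might otherwise have borrowed the L. casei cutoffs, assuming that a species with as many references as L. rhamnosus would have been recognized. That assumption fails here, and because some cutoffs differ between these species, it could change a susceptibility verdict.

I will revive the three stocks, respot with 70% formic acid, and begin with an L. rhamnosus PCR known not to detect L. zeae or L. casei. My controls will be L. rhamnosus as positive and L. zeae, L. casei and L. paracasei as negatives. An independent assay must agree with each positive. Any negative with amplifiable DNA goes to L. casei and L. paracasei assays, then housekeeping gene sequencing.

The other rows can proceed, as those calls are usually reliable and labeled L. casei often proves to be L. paracasei. For these three, thinly documented experience is enough to choose my first test, but I will choose cutoffs only after confirmation.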